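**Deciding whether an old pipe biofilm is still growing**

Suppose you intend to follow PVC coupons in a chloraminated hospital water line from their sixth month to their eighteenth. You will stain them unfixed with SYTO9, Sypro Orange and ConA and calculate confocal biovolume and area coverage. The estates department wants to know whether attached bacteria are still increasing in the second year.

**Possible trouble:** Both image measures can flatten while cells multiply, and large clusters can look hollow. This is known from one chloraminated supply, chiefly at high biomass, so watch for it in your older coupons.

**Action:** Divide every coupon and image only one part. Give the other 3 minutes of sonication in 50 mL of filtered, dechlorinated tap water, followed by scraping and a 10 mL rinse. Sonicate the scraper in 5 mL for 1 minute and combine the liquids. Determine total and intact cells by flow cytometry, assay intracellular ATP, and report each per unit area. Be aware that lysis, poor dispersal and extracellular DNA can skew them.

**For the images:** Drop the bottom slices that glow on an identically stained sterile coupon. If vertical sections show dark cores, first try longer, stronger staining against a piece held in buffer. Brightening in the restained cores alone shows incomplete staining. Continued darkness leaves the cause open, so give biovolume with and without interiors.

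**Decision:** If counts and ATP climb, report that attached cells are increasing, even when biovolume is level.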